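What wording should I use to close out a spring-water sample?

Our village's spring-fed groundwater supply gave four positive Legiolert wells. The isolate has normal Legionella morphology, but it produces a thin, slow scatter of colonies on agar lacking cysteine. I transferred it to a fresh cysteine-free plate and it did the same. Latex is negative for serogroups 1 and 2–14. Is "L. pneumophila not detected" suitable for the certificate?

No, enter it as "presumptive L. pneumophila, identification pending." Certain environmental isolates of this species behave just like yours, including on the second plate, so your two tests may be wrong together. Send fluid from a positive well for mip qPCR, or have a colony run twice by MALDI-MS, where at least one score must exceed 2.00. If either identifies L. pneumophila, certify it as confirmed and mention the atypical results. The plates alone cannot prove what it is, so if you can't get either test, leave the result presumptive.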